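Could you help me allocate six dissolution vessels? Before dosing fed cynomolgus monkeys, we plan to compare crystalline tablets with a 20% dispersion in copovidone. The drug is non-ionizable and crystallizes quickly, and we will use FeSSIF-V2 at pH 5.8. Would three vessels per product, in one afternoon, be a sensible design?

Using one pH for different products can distort their ranking if either responds steeply to acidity. HPMCAS-HF does, because its acid groups must ionize before it dissolves. Its release can look good at 5.8 and collapse at 5.0–5.5, within the fed monkey's reported range, probably leading to crystallization and low, late exposure.

Copovidone, however, is neutral and dissolves across that range, and your drug has no charge to gain or lose. Neither has a pH threshold to cross, so your design is sensible. Run triplicates at 5.8 for five hours at 75 rpm, load at least twice the crystalline solubility, and compare the mean concentration curves and their spread.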